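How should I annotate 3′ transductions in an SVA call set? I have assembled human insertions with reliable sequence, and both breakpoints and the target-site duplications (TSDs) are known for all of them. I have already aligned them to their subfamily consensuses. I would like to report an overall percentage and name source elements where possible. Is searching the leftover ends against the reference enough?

A search alone will miss the smallest events. They go down to around 9 bp and frequently contain nothing except the source's own TSD. Avoid the customary 30 bp minimum, and leave repeat masking off, since transduced DNA is often repetitive. Once you have set aside poly(A) and scattered tail substitutions, handle the leftovers in two ways.

If a piece is too small to map, shortlist sources by subfamily and shared variants. Align your full insertion against each, flanks included. Accept a piece that continues the alignment past the source's tail into its TSD, and leave the others unresolved. The false-positive rate is not established, so see how often unrelated SVA flanks pass, and publish the percentage both with and without these calls.

If a piece maps to several places, keep it. Cross off hits that end in a poly(A) tail or sit with an SVA within one TSD pair, as those were probably transduced too. Check the survivor in chimpanzee and look upstream for the source. A clear origin counts even when no source is there.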